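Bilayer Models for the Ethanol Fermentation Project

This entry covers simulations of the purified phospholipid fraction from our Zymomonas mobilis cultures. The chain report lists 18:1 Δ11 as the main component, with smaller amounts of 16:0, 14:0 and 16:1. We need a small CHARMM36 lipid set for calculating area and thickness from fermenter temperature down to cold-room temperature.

The dominant chain has an off-centre kink, and without its minor companions it may pack too tightly when chilled.

1. Total all saturated chains and match that fraction, using doubly unsaturated lipids as needed. Palmitoyl at every sn-1 position would impose 50% and encourage gelling.
2. Build unsaturated tails as 18:1 Δ9 instead of native Δ11. A kink nearer mid-chain offsets the missing variety.
3. Compare area and thickness with a full-composition model across temperatures, running microsecond replicates at the coldest. Labs disagree on how well this works, so it may not transfer.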